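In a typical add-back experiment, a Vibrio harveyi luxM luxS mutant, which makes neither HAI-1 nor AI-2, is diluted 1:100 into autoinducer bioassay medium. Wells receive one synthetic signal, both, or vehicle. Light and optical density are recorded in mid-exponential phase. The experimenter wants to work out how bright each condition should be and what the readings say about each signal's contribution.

Begin by listing every signal present at read time, because light depends on the whole blend.

Three receptors feed one relay, so, schematically, total phosphorylation is P = P(LuxN) + P(LuxPQ) + P(CqsS). LuxR, and hence light, rises substantially only when P is low. HAI-1 reduces the first term, and only partly. The empty receptors keep working, so one signal need not deliver a sizeable share of the light.

1. Establish the third term. Intact CqsA makes CAI-1, mainly around stationary phase, so little is expected early. If unsure, test fluids collected during growth with signal-specific reporters.

2. Match the blend. Early HAI-1 add-back resembles a luxS cqsA mutant, which makes only HAI-1 and is dark. Predict about a thousandth of the light from equimolar AI-2.

3. Match the output. Light is not proportional to P, and other genes respond differently, so neither kinase inhibition nor exoprotease activity supplies this ratio.

4. Cross both signals at zero and about 0.1–25 µM. Once AI-2 has lowered P, a further reduction becomes visible. Expect 0.1 µM HAI-1 to roughly double the light at 0.1–0.25 µM AI-2, with no gain from more HAI-1. AI-2 should plateau above about 5 µM.

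5. Calculate R = blank-corrected light / optical density. Summing two single-signal readings counts the baseline twice, so synergy means R(both) > R(HAI-1) + R(AI-2) − R(vehicle).

6. Since working HAI-1 can leave wells dark, verify it by its boost to low-dose AI-2. Use D-HAI-1, as the L-isomer is essentially inactive.

7. Read again at 14–16 hours, when CAI-1 may be lowering the third term. Test this in a triple synthase mutant with and without a CAI-1 source.

The CAI-1 explanation is unproven and findings differ among laboratories, so measure the ratio in your own strain. Do not extend it to overnight readings, spent-medium additions or receptor mutants.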